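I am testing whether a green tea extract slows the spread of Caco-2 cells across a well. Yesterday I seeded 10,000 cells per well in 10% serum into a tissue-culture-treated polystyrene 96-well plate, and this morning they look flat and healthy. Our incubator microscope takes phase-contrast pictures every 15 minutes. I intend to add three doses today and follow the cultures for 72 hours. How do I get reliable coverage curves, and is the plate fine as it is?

Discarding this plate to start again with an adhesive coating and more cells would cost you time and shorten the growth phase you want to measure. That advice belongs to gold nanocup sensors, which detect only material lying very near the metal. On those, Caco-2 signals can be weak with bare gold or 10,000 cells, and 100 µg/mL polyethyleneimine with 20,000 cells often helps. Results there are mixed between laboratories, so anyone using such sensors should check against uncoated wells.

You are using phase contrast on treated polystyrene. The microscope shows a cell's outline regardless of how closely its underside meets the plastic, and your cells have already spread. Carry on with the standard confluence assay.

1. Image every well before dosing to establish its starting coverage.
2. Assign doses and vehicle controls across the plate at random, with equal solvent in all of them. Include cell-free wells with extract so that you can spot precipitate.
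3. Add the treatments in warm medium, and fill unused outer wells with sterile buffer to limit evaporation.
4. Photograph the same fields for 72 hours with fixed illumination, avoiding the well edges.
5. Segment the cells using one set of parameters. Check the masks by eye at early, middle and late times, because very flat Caco-2 cells can be missed.
6. Calculate percentage coverage as 100 times the cell-covered area divided by the field area, and average the fields within each well.
7. Compare doses by the slope of the rising part of the curve or by the area under it, allowing for starting coverage.

Repeat the experiment with cells from separate passages and treat those runs as your independent replicates. Finish each run with a viability measurement, since slower coverage can reflect cell death as well as reduced division or spreading.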